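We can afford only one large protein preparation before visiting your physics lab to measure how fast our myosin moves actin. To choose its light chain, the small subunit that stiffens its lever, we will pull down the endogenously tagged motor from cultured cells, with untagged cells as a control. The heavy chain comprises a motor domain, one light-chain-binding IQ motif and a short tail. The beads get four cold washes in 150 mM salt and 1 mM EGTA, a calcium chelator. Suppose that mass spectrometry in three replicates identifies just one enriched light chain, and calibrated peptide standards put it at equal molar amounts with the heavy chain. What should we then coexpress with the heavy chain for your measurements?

A single IQ motif provides one light-chain site, so the question is whether your pull-down has found its normal occupant. That matters for our measurements because a bare IQ helix makes a floppy lever, shortening a stroke of a few nanometres and probably slowing actin movement.

The washes are the first possible concern, since removing calcium can release calmodulin or a related light chain from some IQ motifs. But any loss would leave empty sites. If a second light chain had occupied half the motors and washed away, you would recover about 0.5 of the remaining chain per heavy chain. You find one per heavy chain, using calibrated standards. Allowing perhaps 10 to 20% measurement error, only a small minority of sites could have held something else.

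Could a substitute have filled the vacated sites? The wash buffer supplies no protein, and if each wash leaves a tenth of the previous liquid, four reduce free proteins about ten thousandfold. There would be very little available to replace a departing chain. Exchange in the lysate is conceivable, but it would have to be nearly complete in all three replicates, leaving no enriched trace of the original partner, and nothing you describe points to that.

An abundant contaminant is also unlikely, because it would appear on the untagged control beads and would have no reason to match the motor mole for mole. Endogenous tagging avoids the severalfold overexpression that could exhaust the usual partner and recruit another. Nor does the familiar pairing of essential and regulatory light chains imply that one is missing, since that arrangement needs two IQ motifs and your motor has one.

Coexpress the heavy chain with the one light chain that mass spectrometry identified, and go ahead with the large preparation. With one site, one candidate and full occupancy, I am confident that this is the right pair to bring to our lab.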